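Dear student,

Anyone studying yeast would think soluble fluorescent protein a fair control for α-synuclein, which binds membranes and clusters when certain lipids run short. The control stays diffuse, so clustering seems specific. Give it a membrane anchor, however, and it clusters too, because the cells have a general handling defect.

Similarly, supplying the protein Dachsous locally in fly larvae that lack it slightly turns distant cells, suggesting a relay. But comparable, unexplained turning occurs where Dachsous cannot signal. Each time, a matched but inert version reveals what the simpler control concealed.

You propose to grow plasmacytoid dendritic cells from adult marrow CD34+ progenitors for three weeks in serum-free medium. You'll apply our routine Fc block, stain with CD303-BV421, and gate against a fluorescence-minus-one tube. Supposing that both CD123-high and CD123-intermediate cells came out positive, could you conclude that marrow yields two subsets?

Your reference tube contains nothing in place of the antibody, so incidental binding would be read as antigen. It corresponds to the larvae given nothing, and your second subset could be as misleading as the yeast clusters.

Cord blood cultures give grounds for suspicion. Their intermediate cells can stain largely nonspecifically, probably through the Fc receptor CD64, even when conventionally blocked. Combining human IgG with a commercial Fc blocker almost removes that signal without sacrificing CD303 on the high cells.

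Marrow needs its own test. Beside unblocked and routinely blocked aliquots, try IgG and TruStain FcX, separately and together, starting at 2.5 µL each in 50 µL. After 15 minutes at room temperature, stain without washing. If the intermediate signal collapses, call those cells CD303-negative. If it stays, look for CD303 mRNA in sorted cells before claiming a subset.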